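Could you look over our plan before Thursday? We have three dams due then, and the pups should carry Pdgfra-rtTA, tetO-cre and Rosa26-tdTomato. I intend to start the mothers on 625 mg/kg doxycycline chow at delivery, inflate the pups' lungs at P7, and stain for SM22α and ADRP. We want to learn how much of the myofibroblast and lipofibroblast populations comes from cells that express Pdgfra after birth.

Keep your chow schedule, but also give every pup one intraperitoneal injection of doxycycline at 100 mg/kg on P0. With 10 mg/mL in sterile saline, a 1.5 g pup gets 15 µL through a 30-gauge or finer needle. Treating only the mothers probably gets too little drug into the young through milk, which would understate the lineage's contribution to both populations. Evidence on the size of the improvement is thin, so add a PDGFRα stain and check what fraction of those cells are tdTomato-positive before interpreting either contribution.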